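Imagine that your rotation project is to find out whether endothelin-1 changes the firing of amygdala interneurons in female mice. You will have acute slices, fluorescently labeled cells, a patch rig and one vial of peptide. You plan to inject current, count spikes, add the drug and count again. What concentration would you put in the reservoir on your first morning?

A brain slice still contains blood vessels, and this peptide is among the strongest vasoconstrictors we have. Keep that in mind when you feel tempted to use a generous dose to get it into the tissue.

Here is what happens in basolateral amygdala pyramidal cells from male mice. At 200 picomolar, they fire more slowly. At one nanomolar, only five times as much, evoked spikes are gone. With less confidence, we can add that nanomolar doses narrow vessels and that recordings deteriorate. Is the silent neuron inhibited, or is something wrong with it? That question is still open, and a spikeless trace won't answer it.

You are changing both sex and cell type, so even the direction of your effect could differ. Treat 200 picomolar as your opening dose, then check one nanomolar in a few slices. Alongside the spikes, watch a vessel, the resting potential, and both input and series resistance. If firing stops, push more current or wash the drug out.

So fill the reservoir with 200 picomolar, and reserve the word inhibition, at nanomolar doses, for a healthy cell in motionless tissue that you can make fire again.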